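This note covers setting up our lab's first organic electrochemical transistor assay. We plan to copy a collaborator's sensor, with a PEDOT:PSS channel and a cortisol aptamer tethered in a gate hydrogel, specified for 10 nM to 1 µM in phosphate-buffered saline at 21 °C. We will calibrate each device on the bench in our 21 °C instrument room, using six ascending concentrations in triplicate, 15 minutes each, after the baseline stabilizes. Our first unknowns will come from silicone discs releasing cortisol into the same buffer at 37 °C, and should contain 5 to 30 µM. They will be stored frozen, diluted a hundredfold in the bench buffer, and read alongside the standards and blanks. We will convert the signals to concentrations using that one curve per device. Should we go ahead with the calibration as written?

The first thing to check is whether your unknowns will land on the curve. A hundredfold dilution gives 5 µM / 100 = 50 nM and 30 µM / 100 = 300 nM. Both sit comfortably within 10 nM to 1 µM, so six standards spanning that range will bracket them.

Temperature could matter, because it affects both aptamer binding and transistor behavior. However, 37 °C applies only to the release step. After thawing and dilution into bench buffer, your samples will be read at 21 °C, matching the standards and the specification.

A matrix mismatch could also mislead you, since PEDOT:PSS responds to ionic composition. Here the buffer is the same throughout, and anything leaching from the silicone is diluted a hundredfold. There is no protein to foul the gate, and cortisol tolerates frozen storage well. Differences between your devices and your collaborator's are handled by calibrating each one.

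An ascending series can make drift look like a concentration response, and a hydrogel might release cortisol slowly after the top standard. But you start from a stable baseline and read the unknowns alongside standards and blanks, so appreciable drift or carryover would show up in measurements you already plan to make.

Finally, is 15 minutes long enough? Cortisol is small and should cross a thin hydrogel within minutes, and aptamer binding to small molecules is generally fast and reversible. A much thicker gel could change that, but you are copying an existing sensor and using it under its specified conditions.

Yes, go ahead with the calibration as written. I expect a monotonic curve for each device, probably flattening toward the top, with your diluted unknowns in its usable region. I am fairly confident in the design, with the remaining uncertainty lying mostly in how well your first devices reproduce the original.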